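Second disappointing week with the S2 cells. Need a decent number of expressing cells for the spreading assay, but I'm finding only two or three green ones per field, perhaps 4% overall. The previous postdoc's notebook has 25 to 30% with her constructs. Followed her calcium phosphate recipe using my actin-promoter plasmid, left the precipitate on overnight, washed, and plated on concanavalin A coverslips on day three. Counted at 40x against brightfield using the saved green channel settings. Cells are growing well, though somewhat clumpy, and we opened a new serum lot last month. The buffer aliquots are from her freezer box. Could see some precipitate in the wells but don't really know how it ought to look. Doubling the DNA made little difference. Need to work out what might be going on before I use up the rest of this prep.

My first suspect is the old phosphate buffer, since small pH shifts spoil the precipitate. Make fresh 2x HBS at pH 7.05 to 7.10 and add the DNA and calcium dropwise while bubbling. You want a fine, even dusting, without large clumps.

Save your prep by testing old against fresh buffer with one of her plasmids, adding just one well of yours with fresh buffer. If fresh buffer rescues hers, replace the aliquots. If only yours stays low, try longer exposures or anti-GFP staining, since a different promoter or GFP variant from hers could leave expressing cells too dim to count, then check your plasmid's sequence and purity.

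If everything stays low, try Effectene on well-dispersed, log-phase cells before chasing the serum. Meanwhile, tiling coverslips at 20x may find enough green cells for the assay.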